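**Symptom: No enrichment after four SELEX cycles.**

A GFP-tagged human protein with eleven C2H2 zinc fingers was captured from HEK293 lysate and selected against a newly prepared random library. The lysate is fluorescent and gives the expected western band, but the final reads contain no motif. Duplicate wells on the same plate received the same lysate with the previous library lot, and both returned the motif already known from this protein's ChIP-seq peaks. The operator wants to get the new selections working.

**Likely cause.** The fault lies with the new library or its handling.

When a zinc-finger array looks well expressed yet selects nothing, protein source is normally a leading suspect. Human lysate often fails with this family despite good fluorescence and blots, and remaking the protein in wheat germ extract is then the best move. Here, however, the same lysate recovered an independently known motif in two wells on the same plate. The preparation is active, and changing the expression system would leave the fault in place.

**Remedy.** Keep the lysate and troubleshoot the DNA in the usual way.

1. Compare the old and new libraries on a gel, and measure their concentrations. Confirm that the new one is the right length and was made fully double-stranded.
2. Check that its constant flanks match the primers and that its barcodes were assigned correctly during analysis.
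3. Sequence the unselected pool to look for low complexity or strong base bias.
4. Clean up the DNA to remove any carried-over EDTA, which can strip zinc from the fingers. Remake the library if it fails any earlier check.
5. Block anti-GFP protein G beads and plates with BSA for 15 minutes and wash. Capture protein from another aliquot of the lysate for one hour at room temperature, and wash again.
6. Incubate the old and corrected libraries in parallel wells for one hour in mild zinc-supplemented buffer with about 140 mM KCl at pH 7. Wash extensively.
7. Amplify, run one additional cycle with fresh primers and nucleotides, and treat with mung bean nuclease. Repeat the selection for the usual number of cycles.

**Verification.** The problem is fixed when the known motif enriches from the new library in replicate wells. If only the old lot works again, replace the new one.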